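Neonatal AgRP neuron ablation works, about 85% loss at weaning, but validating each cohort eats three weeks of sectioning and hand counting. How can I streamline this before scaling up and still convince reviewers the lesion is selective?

I'd automate counting on a fixed sample of sections and do the full selectivity validation just once. An 85% loss doesn't need exhaustive counting.

1. Cut 30 µm sections in a one-in-four series through the arcuate, process one series and bank the rest. Embedding several brains per block saves days.
2. Count with QuPath or Cellpose, blinded and with fixed settings. Check agreement against your existing hand counts in both lesioned and control brains, since densely packed cells get undercounted.
3. Label cell bodies with Agrp in situ hybridization, or NPY-GFP if it's already in the cross. AgRP antibody mostly shows fibers.
4. For selectivity, use roughly five or six mice per group to show preserved POMC and arcuate TH neurons and intact NPY cells elsewhere, and assess gliosis. Assuming this is DTR, include toxin-treated littermates lacking the receptor. If it's Cre-dependent, map a reporter at the dosing age and add even faintly labeled populations to your counts, since with some drivers toxin-sensitive cells look negative later. In that case, also stain one daily series for dying cells and microglia for at least a week after dosing, as off-target death may be over by weaning.
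5. For later cohorts, check three or four mice per group across litters against a preset threshold, repeating the full validation if the protocol changes.

If sectioning is still the bottleneck, qPCR for Agrp, Npy and Pomc on arcuate punches screens a cohort in two days. Standardize feeding state, because fasting raises Agrp. Keep every experimental brain too, as reviewers may want the lesion confirmed in the animals behind the data.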